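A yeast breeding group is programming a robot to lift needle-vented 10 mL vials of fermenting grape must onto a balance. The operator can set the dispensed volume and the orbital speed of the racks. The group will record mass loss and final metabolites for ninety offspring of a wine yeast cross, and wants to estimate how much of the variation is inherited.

Write each measurement as y = strain value + setup effect + vial error. The inherited share is H² = Vg / (Vg + Ve), where Vg is genetic variance and Ve is variance among replicate vials.

Now suppose oxygen uptake differs between vials with variance Vo, and a trait changes by b per unit of oxygen. With independent background variance V0, Ve ≈ V0 + b²Vo. Shaking probably enlarges Vo, which would explain why it worsens repeatability. For a given Vg, H² then falls.

Averaging cannot remove the setup effect. Shaken 5 mL fills tend to yield less acetic acid, yet shaken 3 mL fills yield far more acetic acid and acetaldehyde than wine contains. The balance misses this because mass loss mainly follows bulk sugar conversion, so mean curves can still match bigger shaken fermenters.

It follows that the robot should dispense 5 mL and leave the racks motionless. The mechanism is unproven and results differ among labs, so pilot four offspring with six vials per setting. Average each trait's within-strain coefficient of variation (100 × standard deviation / mean), sum kinetics and metabolites separately, and adopt the setting with the smallest sums.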